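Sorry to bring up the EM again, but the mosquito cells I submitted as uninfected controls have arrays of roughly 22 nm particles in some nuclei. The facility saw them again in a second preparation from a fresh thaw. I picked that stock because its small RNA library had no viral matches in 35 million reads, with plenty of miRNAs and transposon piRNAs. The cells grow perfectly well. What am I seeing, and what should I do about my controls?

You are most likely seeing a persistent mosquito densovirus. These small DNA viruses assemble in the nucleus, form arrays of particles this size, and are well known in mosquito lines that grow normally. Finding them after a fresh thaw suggests that the frozen stock carries them, so treat it as infected for now.

Your library doesn't rule this out. Mosquito cells can carry densovirus without yielding any viral small RNAs, though how often is unknown. Small RNAs reflect what the silencing pathways process, so abundant miRNAs and piRNAs validate the library without showing that the cells are clean, and deeper sequencing can't recover RNAs that are never made. The signal could also be weak, especially in Dicer-2 deficient cells such as C6/36. Alternatively, the database may have omitted DNA viruses, strict matching may have missed a divergent strain, or host subtraction may have removed reads resembling integrated viral sequences. Check, too, whether the sequenced cells predate the freeze.

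The quickest test is PCR on DNA from cells and medium, using two published mosquito densovirus primer pairs, a positive control, an extraction blank and a host gene control for the cells. Sequence any product. A confirmed positive overrides the empty library. Treat the filtered medium with DNase before extraction, since a protected signal points to particles rather than integrated fragments. Meanwhile, remap your unsubtracted reads to densovirus genomes, allowing mismatches, though finding nothing won't clear the stock. If PCR is negative, sequence nuclease-resistant DNA and RNA from pelleted medium, using a preparation that captures single-stranded DNA, and search at the protein level. I'd only pursue a cellular inclusion after that.

Quarantine the stock with its own reagents, and clean with fresh 10% bleach, since ethanol is unreliable against these viruses. Test your other lines and any virus stocks grown in these cells. Curing is rarely dependable, so get an earlier or outside stock, and test it by PCR on arrival and after several passages before banking.

Your existing comparisons may still hold if both arms came from this stock, but describe the controls as mock infected, disclose the finding, and repeat key experiments in PCR-negative cells, especially those on immunity or viral replication.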